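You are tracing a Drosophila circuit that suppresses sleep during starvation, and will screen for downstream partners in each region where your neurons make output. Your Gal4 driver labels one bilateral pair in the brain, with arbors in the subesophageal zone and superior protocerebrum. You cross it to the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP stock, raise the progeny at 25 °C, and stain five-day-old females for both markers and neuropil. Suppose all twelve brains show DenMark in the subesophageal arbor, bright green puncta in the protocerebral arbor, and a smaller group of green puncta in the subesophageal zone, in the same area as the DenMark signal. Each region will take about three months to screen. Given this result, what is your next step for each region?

The protocerebral arbor has bright synaptotagmin puncta away from the dendritic marker, which is what an output region should look like. The subesophageal arbor is harder to read. Fly neurites often mix input and output, so DenMark there does not rule out release, but three months is a lot to stake on the smaller green signal.

That signal marks wherever an overexpressed vesicle protein accumulates. Release sites will show it, but so can transport packets, endosomes and surplus protein spilling into dendrites. Seeing it in twelve brains rules out a chance blemish, yet all twelve share the same expression system and would repeat the same misplacement. Spillover is a much poorer explanation for strong enrichment in a separate arbor, so I see little reason to doubt the protocerebrum.

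Bleed-through from DenMark should follow the red arbor broadly, and autofluorescence is unlikely to form the same discrete cluster each time, so neither worries me much. Another possible source is incoming axons. A driver with one pair of cell bodies in the brain can still label taste or ascending neurons that terminate in the subesophageal zone. Those would be real synapses belonging to the wrong cells. What you need to know, then, is whether your pair's own branches contain active zones, and more synaptotagmin imaging would not settle that.

Start the protocerebral screen now, and hold the subesophageal screen for one check. Use sparse, recombinase-dependent tagging of Bruchpilot expressed from its own regulatory elements, with a membrane label to trace the branches to your cells, letting their protocerebral terminals serve as the internal positive control. Screen the subesophageal zone only if those branches consistently carry Bruchpilot puncta. The crosses can run alongside the first screen, so they should cost you little time. I am confident about protocerebral output, while subesophageal output seems close to an even bet on the present evidence.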